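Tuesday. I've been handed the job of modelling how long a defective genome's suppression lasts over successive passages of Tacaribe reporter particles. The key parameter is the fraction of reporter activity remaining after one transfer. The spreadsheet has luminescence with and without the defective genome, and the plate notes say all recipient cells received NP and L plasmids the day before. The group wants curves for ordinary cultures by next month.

Ordinary cultures won't have that extra nucleoprotein and polymerase. It can hide suppression despite reduced minigenome packaging, so my curves could lose the effect far too early.

I need the parameter from untransfected recipients: signal with the defective genome divided by signal without. I'll use it only if their control is comfortably above background from no-L producers and weakens when diluted. I'll request supplemented wells from the same supernatants too, because the evidence for masking is thin. If their ratio sits nearer one, I'll know the spreadsheet understates suppression.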